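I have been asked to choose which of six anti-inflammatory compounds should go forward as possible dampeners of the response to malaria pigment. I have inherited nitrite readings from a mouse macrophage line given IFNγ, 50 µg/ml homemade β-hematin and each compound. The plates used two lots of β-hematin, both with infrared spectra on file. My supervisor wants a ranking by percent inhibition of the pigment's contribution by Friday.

My denominator is the nitrite added by the crystals, so I need to know whether the lots are equivalent. Hurried, unstirred acidification tends to give aggregated nanocrystals, which infrared cannot distinguish. These can lift nitric oxide to about three times the IFNγ baseline, against twice for parasite-sized crystals. That would double my denominator, and I could end up ranking lots instead of compounds. The estimate comes from a single mouse line, so I cannot simply apply it as a correction.

I will first send both lots for scanning electron microscopy and Cu Kα diffraction. I want uniform crystals of 0.8–1.0 µm, with (031) and (131) peaks about 0.3° wide at half maximum, allowing for instrument broadening. A failed lot gets remade with stirring, dropwise acid and 18 undisturbed hours at 70°C. Then I will retest all six compounds against one passing lot.

Could even that misrepresent natural pigment? Yes, because sparse evidence suggests the lipid-bearing pigment can outdo acid-precipitated material of unknown size. I will confirm the leaders against both stimuli, matched for heme, before recommending one.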